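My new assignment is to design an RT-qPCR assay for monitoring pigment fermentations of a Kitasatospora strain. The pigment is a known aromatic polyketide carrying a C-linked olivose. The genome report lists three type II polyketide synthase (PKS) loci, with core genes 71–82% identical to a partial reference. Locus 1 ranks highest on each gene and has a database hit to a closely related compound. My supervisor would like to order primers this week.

I should find the olivose genes before ordering anything, and provisionally target the complete PKS that sits with them. Backbone enzymes are conserved among pathways with different products, so their scores say more about descent than about this pigment. Locus 1 could win every alignment, have the only hit to a related compound, and still be the wrong thing to monitor.

I will list the enzymes for making olivose, including the dehydratases and ketoreductases, and add a C-glycosyltransferase. Characterized versions become my tblastn queries against the whole genome. Complete genes in one neighborhood will count for much more than scattered weak hits.

Suppose they turn up at locus 3, beside an intact ketosynthase, chain length factor and acyl carrier protein. Then locus 3 is my proposed source of both backbone and sugar. Locus 1 gets no role unless something essential is absent or an experiment requires it. If several loci share the sugar genes, their location settles nothing and I will report the origin as unresolved.

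This shortcut has limited support and has not held consistently in other hands, so my assay needs validation. I will order primers for all three loci and compare cultures that make pigment with cultures that do not. For silent loci, I can overexpress SARP family activators, running empty-vector controls in each of several media. Next I will delete the chain length factor of the locus that tracks pigment, and look for loss of product followed by rescue on complementation. Moving that whole locus into another host will test whether it suffices. I must try that with and without the activator, since a blank result might only reflect poor expression.

My LC-MS checks should include N-acetylcysteine adducts derived from mycothiol, at 163.03 Da above the parent, or 161.01 Da when oxidized. I will not require genes for that modification within the locus.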